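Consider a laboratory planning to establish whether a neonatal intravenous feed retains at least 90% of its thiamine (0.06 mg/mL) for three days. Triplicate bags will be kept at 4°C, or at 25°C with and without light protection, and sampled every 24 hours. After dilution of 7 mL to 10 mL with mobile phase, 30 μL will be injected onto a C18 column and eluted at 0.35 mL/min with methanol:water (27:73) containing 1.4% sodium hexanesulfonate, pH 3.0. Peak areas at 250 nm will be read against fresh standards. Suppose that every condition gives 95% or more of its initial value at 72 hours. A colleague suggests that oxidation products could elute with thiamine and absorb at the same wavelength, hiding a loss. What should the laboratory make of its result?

The colleague's mechanism is possible in principle, since thiamine's degradation products retain rings that absorb ultraviolet light. For a true content below 90% to read as at least 95%, however, products equivalent to more than 5% of the original signal would have to form and fall within the thiamine peak. With a substantial loss, most of the missing signal would have to be replaced in this way.

The chemistry makes that unlikely. Oxidation to thiochrome or thiamine disulfide is favoured by alkaline conditions, whereas intravenous feeds are normally mildly acidic. At pH 3, hexanesulfonate retains thiamine according to its positive charge and hydrophobicity. Thiochrome has a fused ring system, and the disulfide is a ring-opened molecule of about twice the size, so neither should be expected to share its retention time. Cleavage by sulfite, the more familiar route of loss in feeds containing it, gives two smaller fragments that should also separate, so that loss would appear as a shrinking peak.

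The storage conditions offer some further support. Degradation should be faster at 25°C than at 4°C, and possibly faster in light. Keeping all the readings near their starting values would require products to replace the lost absorbance closely in each case. Little degradation is the simpler explanation.

The laboratory should conclude that this feed retains at least 90% of its thiamine for 72 hours under the tested conditions. Running a deliberately oxidised sample would document specificity for formal validation, but the suggestion of co-elution alone is no good reason to reject the result.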